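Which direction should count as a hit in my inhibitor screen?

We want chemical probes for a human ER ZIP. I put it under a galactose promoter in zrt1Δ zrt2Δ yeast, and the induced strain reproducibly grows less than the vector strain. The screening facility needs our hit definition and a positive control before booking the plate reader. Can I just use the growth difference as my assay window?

An ER ZIP lowers luminal zinc and raises cytosolic zinc together, and the rise can apparently inhibit even your uptake mutant. Your window could reflect that, depletion, or simple expression burden. Find out before screening, or you may only select compounds that reduce expression.

Spot both strains on galactose with and without the membrane-permeant chelator TPEN. Begin at 20 µM and back off if the vector suffers. You need an absolute improvement in the ZIP strain, since poisoning the control narrows the window too. Chelation should not fix an expression burden, so rescue is consistent with zinc transport into the cytosol. Sensitivity to 3 mM ZnCl₂ adds support, but alone may be two separate stresses.

If TPEN works, define hits as restored growth and retitrate TPEN in liquid as your positive control. Counterscreen for chelators and reduced expression. Also confirm that induction lowers ZRT1 promoter-luciferase and alkaline phosphatase activity.

This behavior is documented for just one ZIP, and TPEN binds several metals, so validate yours with zinc add-back and a transport-dead mutant.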